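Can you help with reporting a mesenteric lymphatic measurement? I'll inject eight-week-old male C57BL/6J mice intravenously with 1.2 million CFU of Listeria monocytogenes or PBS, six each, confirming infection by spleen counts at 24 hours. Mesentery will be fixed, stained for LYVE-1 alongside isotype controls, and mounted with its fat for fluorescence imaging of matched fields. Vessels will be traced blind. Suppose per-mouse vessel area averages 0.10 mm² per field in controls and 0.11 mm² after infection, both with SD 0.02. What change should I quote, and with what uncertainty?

Let's start with where this measurement works best: thin tissues such as ear skin, with flat networks of lymphatic capillaries. It relies on light reaching the vessels, on the vessels expressing LYVE-1, and on our telling them apart from other stained cells. Does mesentery give us those properties?

We do have fat, which scatters light and slows antibody penetration. To create or hide a difference, though, it would have to obscure vessels differently between groups. These mice are matched for age, sex and strain, and although infection can shrink fat stores, one day is unlikely to change the visibility of traceable outlines much. We are also measuring area in matched fields, which is less sensitive to dimming than intensity is. Fat probably adds scatter and some shared undercounting.

Then we have the marker. Adult mesenteric collecting vessels express LYVE-1 more weakly and patchily than capillaries do, and some resident macrophages express it too, which an isotype control won't reveal. Tracing continuous tubes should exclude most scattered macrophages. Weak collector staining does limit what we name the endpoint, so we should call it LYVE-1-positive vessel area, without claiming to have measured every lymphatic.

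Now we can do the arithmetic, with the mouse as our unit. The difference is 0.01 mm² per field, and its standard error is 0.02 × √(2/6), or 0.0115. With ten degrees of freedom, we multiply by 2.23 to get a margin of 0.026.

We should quote a difference in LYVE-1-positive vessel area of +0.010 mm² per field, with a 95% confidence interval of −0.016 to +0.036 (p ≈ 0.41, six mice per group). Relative to the control mean, that is +10%, with an interval of roughly −16% to +36%. We have no clear evidence of a change at 24 hours, and the data remain compatible with a modest decrease or a moderate increase.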